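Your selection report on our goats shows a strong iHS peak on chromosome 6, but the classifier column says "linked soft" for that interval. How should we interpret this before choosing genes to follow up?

Treat the interval as a good candidate region whose target is still uncertain. "Linked soft" means the classifier thinks the window lies near a soft sweep, with the selected site outside it. That is compatible with a strong iHS peak, because long haplotypes extend well beyond the selected site.

The other main possibility is an incomplete sweep within the interval. iHS is most sensitive to these, and a classifier trained on completed sweeps can label even a centred partial hard sweep as linked, probably because one common haplotype among diverse others resembles a completed sweep's flank. The label alone therefore doesn't exclude genes under the peak or establish selection on standing variation.

Before choosing genes, I'd work through these checks.

1. Look at class probabilities across the interval and about 1 Mb either side. A confident sweep call nearby makes that window a priority alongside the iHS peak, while a near tie between soft and linked soft means the label says little about position.
2. Check whether the training simulations included partial sweeps and realistic goat demography. If they didn't, give the label less weight. The mislabelling may not occur in every setup, so test the classifier on centred partial sweeps simulated under your goats' history. If they come back linked, retrain with added classes for partial hard, partial soft and their linked counterparts.
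3. Plot the proportion of SNPs with absolute iHS above 2 alongside H12 and diversity. Add XP-EHH or FST if you have a suitable comparison breed, and see where the signals agree.
4. Check for close relatives, pooled breeds, low recombination and unusual read depth, which can all produce misleading haplotype signals. The peak should survive within a breed after removing relatives.
5. Plot the haplotypes and find the segment shared by carriers of the long one. Rank genes in and near it by their coding or regulatory variants before considering function.

Goat chromosome 6 carries the casein cluster, KIT and the NCAPG and LCORL region, so compare their coordinates on your assembly, but don't let a familiar name decide the matter.

If the signals converge, follow up the few genes there. If they don't, carry the whole haplotype block forward and test it against any milk, size or coat records, accounting for relatedness.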